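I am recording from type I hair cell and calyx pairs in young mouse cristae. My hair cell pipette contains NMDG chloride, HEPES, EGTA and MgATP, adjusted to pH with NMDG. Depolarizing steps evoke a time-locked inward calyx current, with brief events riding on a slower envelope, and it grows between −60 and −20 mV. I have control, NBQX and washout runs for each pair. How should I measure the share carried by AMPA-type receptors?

Dismissing the slow envelope as an electrode artifact would throw away charge that belongs in your measurement. That worry applies when a K+-filled presynaptic pipette loses its seal and positive commands drive K+ onto the calyx, imitating transmission. Your pipette contains no potassium, so it cannot do this, and the ordinary antagonist comparison is appropriate.

Apply your normal criteria for stable access resistance and holding current. For each command voltage, subtract the prestimulus calyx baseline and integrate over a fixed window covering the step and its decay. Average the charge, Q, across repeats within each condition, using NBQX sweeps only after the block has settled.

The sensitive fraction is 1 − Q(NBQX)/Q(control). Calculate it for each pair, and treat pairs as your replicates. Check recovery in washout, since release can run down and exaggerate the apparent block, although NBQX may also wash out slowly.

Subtracting the drug trace from the control will show whether the envelope is blocked along with the brief events. Report the result as NBQX-sensitive charge, because the drug also inhibits kainate receptors.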